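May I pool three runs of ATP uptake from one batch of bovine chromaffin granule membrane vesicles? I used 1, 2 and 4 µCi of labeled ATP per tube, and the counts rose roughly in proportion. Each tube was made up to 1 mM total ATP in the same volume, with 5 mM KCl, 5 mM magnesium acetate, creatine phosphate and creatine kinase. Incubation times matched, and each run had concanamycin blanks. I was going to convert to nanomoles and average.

Filter counts arise when vesicles take up labeled and unlabeled ATP together, so they reflect both the amount transported and the radioactivity per mole. Doubling the labeled fraction should double the counts without altering transport.

Pooling would be a problem if the chemical concentration of ATP had differed, since the chloride optimum moves upward with ATP and one buffer would then favor some runs over others. You brought every tube to 1 mM, however, with the same suitable chloride and no added inhibitory anions. Only specific activity changed, so your plan is right.

For each run, count a known volume of reaction mixture under the same counting conditions as the filters, and calculate counts per nanomole of total ATP. Then use uptake = (sample counts − blank counts) ÷ (counts per nanomole × milligrams of protein). Use each run's own blanks, because background also grows with the label.

Check that the converted values agree within ordinary scatter, then report their mean and standard deviation. Describe them as technical repeats, since they share one vesicle batch.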